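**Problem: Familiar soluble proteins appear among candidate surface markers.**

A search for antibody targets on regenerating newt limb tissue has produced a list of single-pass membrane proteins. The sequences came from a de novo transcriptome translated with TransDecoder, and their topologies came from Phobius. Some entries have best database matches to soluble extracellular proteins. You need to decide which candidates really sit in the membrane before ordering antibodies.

Look at where the lone helix lies. If it is near the N-terminus, it may be a signal peptide. TransDecoder sometimes picks an overly early start or translates from the transcript's edge, and the spurious leading residues can make Phobius report the signal peptide's hydrophobic core as a membrane span. Taking that topology at face value puts secreted proteins on your marker list.

Retest every candidate that lacks a signal peptide and has a helix starting in roughly the first 70 residues, a provisional limit. Include both complete and 5′-partial ORFs. Search backward from the helix to the first methionine you meet, make it residue one and submit the shortened sequence to Phobius. If a signal peptide appears and no helix remains, record the edit and reclassify the protein as probably secreted. If no signal peptide appears, keep the original start. Without an upstream methionine, the case stays unresolved.

This remedy has not been benchmarked, and shortening can disguise a genuine anchor. Before dropping a target, align it with its homologs. Conservation of the removed stretch argues for restoring it.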